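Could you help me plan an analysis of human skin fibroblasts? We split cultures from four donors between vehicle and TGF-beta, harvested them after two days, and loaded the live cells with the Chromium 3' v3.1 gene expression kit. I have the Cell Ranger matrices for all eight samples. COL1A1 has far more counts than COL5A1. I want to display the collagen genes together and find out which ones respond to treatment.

You can work directly from the standard gene counts. A gap between two genes needs an extra check in probe-based assays such as Flex, where each total sums about three probe pairs and one may supply nearly everything. Your 3' kit captures transcripts by their poly(A) tails. It has no gene-specific probes, so there are none to inspect, drop or average.

1. Load the filtered gene-by-barcode matrices, and label every cell with its donor and treatment. Keep an untouched copy of the integer UMI counts.
2. Review total UMIs, detected genes and mitochondrial fraction in each sample. Remove damaged cells and likely doublets, checking that your thresholds do not unfairly strip one treatment group.
3. For display, divide each gene's count by the cell's total, multiply by 10,000, and take the natural logarithm of one plus that value.
4. Cluster the cells and confirm their identity with fibroblast markers. Set aside any contaminating cells, such as keratinocytes, because they would dilute the collagen signal.
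5. Draw a dot plot of the collagen genes, showing mean normalized expression and the fraction of cells with counts. Split it by donor and treatment so that an unusual culture is visible.
6. For testing, sum the raw fibroblast counts per gene within each sample. Analyze these eight profiles in DESeq2 or edgeR with donor and treatment in the design, since donors are your independent replicates.
7. Report fold changes and adjusted p-values, and check whether the donors agree in direction.

You can describe COL1A1 as more highly detected than COL5A1. As usual, UMI counts reflect capture and mapping as well as abundance, so avoid presenting their ratio as an exact ratio of molecules in the cell.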